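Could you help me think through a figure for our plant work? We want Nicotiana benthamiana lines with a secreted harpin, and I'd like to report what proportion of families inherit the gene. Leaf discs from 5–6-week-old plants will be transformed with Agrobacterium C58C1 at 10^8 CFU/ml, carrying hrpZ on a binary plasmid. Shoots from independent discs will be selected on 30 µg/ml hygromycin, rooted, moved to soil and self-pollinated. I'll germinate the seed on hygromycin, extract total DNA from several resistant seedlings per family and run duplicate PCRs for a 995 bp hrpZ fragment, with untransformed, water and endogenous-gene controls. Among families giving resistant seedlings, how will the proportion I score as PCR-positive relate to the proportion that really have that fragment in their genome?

The main thing that could separate your two proportions is the Agrobacterium itself. It carries the same hrpZ sequence, can persist in regenerated plants, and would be extracted along with plant DNA, without any of your controls revealing it. That would be a serious concern if you tested the original shoots. You are testing their offspring, though, so bacteria would have to reach the seed and persist in the seedlings in amplifiable numbers. This is possible but uncommon, especially with ordinary seed surface sterilisation. It would also alter your figure only in families that inherited resistance without the hrpZ fragment, which should themselves be a minority.

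Hygromycin does more than select, since it stunts and kills sensitive tissue, and a struggling escape could be mistaken for a resistant seedling. Choosing seedlings with good roots and true leaves largely removes that problem. Likewise, T-DNA truncation, or selection against cells secreting harpin, could leave you with resistant families lacking hrpZ. Those would lower the real and scored proportions together, so the PCR would be reporting them correctly.

Extraction can carry over phenolics or residual reagents that inhibit PCR, or shear the template. Young seedlings normally yield DNA easily good enough for 995 bp, and your endogenous control will expose serious failures, particularly if its product is of similar length. Soil and selection medium supply no likely source of matching template, while the water and untransformed controls cover general contamination. Testing several resistant seedlings also makes it unlikely that you would miss a segregating insert.

I would expect your PCR-positive proportion to match the true proportion closely, and both will probably be high. Go ahead, and report it as the proportion of families with hygromycin-resistant progeny that inherited the hrpZ fragment. Expression and secretion of the harpin will need their own measurements.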